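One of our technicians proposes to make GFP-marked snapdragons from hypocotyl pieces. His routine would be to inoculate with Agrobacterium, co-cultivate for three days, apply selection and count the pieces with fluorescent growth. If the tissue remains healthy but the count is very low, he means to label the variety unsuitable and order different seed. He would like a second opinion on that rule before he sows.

The rule gives up one step early, because it never questions the three days. Duration makes a large difference in *Impatiens walleriana* bud clusters, where GFP is absent after one or two days of co-culture and appears in about 30% of explants after six or seven. A similar gain in snapdragon hypocotyls is only a possibility, and other tissues can fare badly. Even nodes from impatiens seedlings can rot within days of inoculation.

If his routine gives enough transformants, he should keep it. If the pieces stay healthy but seldom fluoresce, he should try dividing a small, jointly inoculated batch between three and six days of co-culture, using the same barely damp filter paper for both. Each half then goes to his normal selection medium. At four weeks from inoculation, he should compare the proportions of starting pieces that bear living fluorescent growth, scoring every dried or overgrown piece as a failure.

Put that comparison ahead of the seed order, and switch to six days only if it gives the higher proportion.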